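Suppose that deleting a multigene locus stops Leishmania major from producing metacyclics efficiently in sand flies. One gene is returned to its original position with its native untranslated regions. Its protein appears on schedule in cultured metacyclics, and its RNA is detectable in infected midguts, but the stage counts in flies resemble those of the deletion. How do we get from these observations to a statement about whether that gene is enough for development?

Stain gut-derived cells for the protein, alongside wild type, the deletion and an intact-locus add-back, and note each cell's stage. This requirement follows from how the observations arise.

1. "Insufficient" means that development fails even when the gene's product is supplied normally where development is scored.
2. Culture protein shows that the construct works in culture. Midgut RNA shows that it yields transcript in flies. Both can hold while protein is undetectable in flies, so neither establishes normal supply there.
3. Low metacyclic counts could therefore arise with the protein or without it. Staining separates these cases, provided that wild type and the intact locus stain and develop, and the deletion does not. Otherwise, fix the assay.
4. Seeing a stage-specific protein requires both that cells reach the stage and that they express it. If that stage is common but blank, try another construct first. If it is scarce, a blank smear fits either a failing construct or an earlier arrest.

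Hence, conclude "insufficient alone" when protein is normal and only the intact locus rescues. When protein is undetectable and its stage is scarce, report sufficiency as unresolved.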